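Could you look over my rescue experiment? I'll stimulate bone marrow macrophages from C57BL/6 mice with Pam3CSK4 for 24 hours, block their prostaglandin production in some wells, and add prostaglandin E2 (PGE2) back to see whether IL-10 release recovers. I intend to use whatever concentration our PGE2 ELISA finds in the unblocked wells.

That could overshoot, because ELISA can give notably more PGE2 than LC-MS/MS in these cultures, perhaps through cross-reaction or calibration differences. Experience varies between labs, so check yours first. Measure three or four supernatants by both ELISA and isotope-dilution LC-MS/MS. Add a stimulated, indomethacin-treated sample, with and without verified PGE2 near your expected level. This tests both methods, as LC-MS/MS isn't yet proven more accurate here. Recalibrate and rerun whichever misreads that spike. Then keep your kit if the samples agree, or set the rescue dose by LC-MS/MS if the kit remains higher.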